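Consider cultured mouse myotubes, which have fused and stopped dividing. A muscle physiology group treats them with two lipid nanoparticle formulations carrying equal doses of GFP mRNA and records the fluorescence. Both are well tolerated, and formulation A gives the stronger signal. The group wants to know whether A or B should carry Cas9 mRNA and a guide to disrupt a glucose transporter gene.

Write fluorescence as F = kg, where g is functional GFP delivery. Write editing as E = h(c), where c is joint delivery of long Cas9 mRNA and guide, and h rises toward a plateau.

Since h preserves order, editing follows c. Fluorescence measures only g, and different cargoes can rank particles differently. Even a several-fold fluorescence ratio therefore leaves the better editor undetermined.

Load both formulations with the editing cargo, sequence at least triplicate wells at matched dose after about two weeks, and calculate mean E(A)/mean E(B). Choose using that ratio and viability, then confirm with fresh batches.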